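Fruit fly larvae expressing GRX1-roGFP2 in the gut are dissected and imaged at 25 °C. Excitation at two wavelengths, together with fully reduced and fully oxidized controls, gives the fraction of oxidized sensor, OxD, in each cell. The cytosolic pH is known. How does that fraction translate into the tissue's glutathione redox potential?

At equilibrium, sensor and glutathione share one potential, so the two-electron Nernst equation gives, in millivolts,

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7).

Here E°′ expresses the free-energy difference between the sensor's oxidized and reduced forms. Catalysis leaves that difference unchanged, but a covalently attached domain can stabilize one form more than the other. Therefore insert the N-terminal fusion's own midpoint, about −290 mV. Because E°′ is additive, free roGFP2's customary −280 mV makes E about 10 mV too oxidizing. Evidence for the shift is limited, so check by titrating both proteins together.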